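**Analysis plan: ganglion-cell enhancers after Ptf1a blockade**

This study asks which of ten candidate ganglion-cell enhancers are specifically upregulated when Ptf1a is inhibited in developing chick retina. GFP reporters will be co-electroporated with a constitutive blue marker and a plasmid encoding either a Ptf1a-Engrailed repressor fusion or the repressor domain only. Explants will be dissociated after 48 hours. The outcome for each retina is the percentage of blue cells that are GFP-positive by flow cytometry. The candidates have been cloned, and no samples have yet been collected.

**Rationale.** Each candidate will be judged against the response of unrelated enhancers. A repressor fusion can increase reporter activity broadly, so testing only against the repressor domain would overcall hits. An enhancerless construct may be too inactive to register that increase. Background of about 2- to 4-fold is possible, but the evidence is sparse and does not cover this fusion, so we will use no fixed threshold.

**References.** We will choose two enhancers of retinal cell types unrelated to the candidates and clone them into the identical vector. Both must yield countable cells at 48 hours. Enhancers or cell types specifically controlled by Ptf1a are ineligible, which excludes amacrine and horizontal cell elements.

**Other controls.** An enhancerless construct will measure leakiness. One reporter known to be induced by the blockade and one known to be repressed must move in opposite directions for a run to be accepted.

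**Replication.** Every reporter, including the references, will receive each effector in four retinas, in each of two independent experiments.

**Estimation.** Within each experiment, F will be a reporter's mean percentage under the fusion divided by its mean under the repressor domain. The primary quantity will be S = F(candidate) / F(reference), calculated against each reference. We will model log percentages with reporter, effector, and their interaction, and back-transform the interaction contrasts to obtain multiplicity-adjusted confidence intervals for S.

**Decision rule.** A hit must increase significantly and have intervals for S wholly above 1 in both experiments. Other increases will be reported as indistinguishable from background, regardless of their own p-values.

**Diagnostics.** Raw percentages will accompany all ratios. We will flag high baselines, which restrict fold changes, and baselines near zero, which make them unreliable.

**Follow-up and interpretation.** Hits will be paired with a red ganglion-cell reporter to confirm where they are active, although overlap will not count as evidence of specific induction. This design may miss modest responses, and we will make no claim of direct regulation.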